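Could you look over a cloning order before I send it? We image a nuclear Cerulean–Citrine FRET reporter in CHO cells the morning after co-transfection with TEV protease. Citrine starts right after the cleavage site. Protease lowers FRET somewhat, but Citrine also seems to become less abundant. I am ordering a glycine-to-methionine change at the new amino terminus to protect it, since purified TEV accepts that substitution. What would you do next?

Keep the glycine, and order a charged spacer of about ten residues, such as a FLAG-containing linker, between it and Citrine. Your modest FRET drop suggests that most reporter survives the night uncut, probably because folded Citrine obstructs the enzyme. Methionine could erase almost all the remaining response, whatever purified TEV accepts. The spacer can bring cleavage near completion while sparing Citrine.

This has limited testing, so compare both glycine constructs at the same low protease dose. You want corrected FRET near zero across cells, with the calibrated Cerulean-to-Citrine ratio staying near one.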